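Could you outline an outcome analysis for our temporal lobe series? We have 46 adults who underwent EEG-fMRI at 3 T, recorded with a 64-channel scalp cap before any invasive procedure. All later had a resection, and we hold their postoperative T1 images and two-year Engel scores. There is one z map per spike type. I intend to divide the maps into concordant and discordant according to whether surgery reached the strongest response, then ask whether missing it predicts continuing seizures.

Your two-way comparison is appropriate. It becomes misleading when electrodes are inside the head during scanning, because contacts attenuate nearby signal and can demote the important activation to a secondary cluster. Intermediate cases must then be left without a prediction. You recorded from the scalp before anything was implanted, so that cause is absent and you can pool as usual.

1. Threshold positive responses at z > 3.1 with cluster P < 0.01.

2. Take the peaks of the two strongest clusters, z1 and z2. Retain maps with at least medium confidence, meaning 0.0813·z1 + 0.6135·(z1 − z2) > 1. Mark them as high confidence if 0.025·z1 + 0.080·(z1 − z2) > 0.302.

3. Coregister each postoperative T1 image with its maps and outline the cavity, preferably without knowing the outcome.

4. Call a map concordant if its strongest peak is inside the cavity, or is within 2 cm and belongs to a cluster overlapping the cavity. Call it discordant if the strongest cluster was entirely spared, whether or not a weaker one was removed.

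5. Cross these two groups with Engel I–II versus III–IV and apply Fisher's exact test. Your follow-up exceeds the one-year minimum.

6. Report predictive values with confidence intervals. Negative predictive value is the fraction of discordant maps followed by a poor outcome. Read discordance as a warning, while remembering that removing the peak does not guarantee success.

7. Repeat the classification at other thresholds, since these change cluster extent. Inspect all confident maps from each patient, as a second, unresected focus may explain a concordant failure. State how many patients contributed several maps, because those observations are not independent.

Findings on outcome prediction vary between laboratories, so check how well discordance performs in your series before using it in counselling.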